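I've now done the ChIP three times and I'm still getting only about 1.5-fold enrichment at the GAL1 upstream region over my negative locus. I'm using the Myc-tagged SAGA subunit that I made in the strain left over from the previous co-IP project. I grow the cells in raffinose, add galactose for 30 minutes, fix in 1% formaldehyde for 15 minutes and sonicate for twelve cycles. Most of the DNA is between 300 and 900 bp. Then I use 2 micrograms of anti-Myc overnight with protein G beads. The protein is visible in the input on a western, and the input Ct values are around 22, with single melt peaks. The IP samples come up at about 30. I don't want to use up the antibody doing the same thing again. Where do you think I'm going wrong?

My first suspect is the inherited strain, which may not be inducing GAL1. Your fixation, antibody amount and fragment sizes are reasonable, so check induction before using more antibody.

1. Look up the full genotype. Two-hybrid strains commonly lack GAL4 and GAL80, some S288C derivatives are gal2 and induce poorly, and the co-IP project may have left other mutations or tags. Measure GAL1 mRNA before and after 30 minutes in 2% galactose, alongside a known Gal-positive strain. Expect a rise of a hundredfold or more. If a second SAGA subunit is tagged, include both single-tagged strains, since two individually harmless tags occasionally impair a complex together. If induction is slow, try 60 to 90 minutes. If it is absent only in your strain, retag in a good, untagged background. If the Gal-positive control also fails, suspect glucose contamination and use fresh, filter-sterilised sugars.

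2. If induction is normal, crosslinking is the next suspect, because SAGA is recruited through Gal4 and is captured inefficiently by formaldehyde. Wash cells into PBS containing galactose, treat with 1.5 mM EGS for 20 to 30 minutes, then add formaldehyde as before. Avoid Tris until quenching, as it consumes the crosslinker.

3. Background may be hiding a modest signal. An untagged strain also giving a Ct near 30 would mean you are mostly measuring nonspecific DNA. Try BSA-blocked magnetic beads for only one to two hours, with 500 mM NaCl and LiCl washes. Blot the unbound and bound fractions too, since a band in the input does not show capture. If capture is poor, use a ChIP-validated antibody or a longer tag, such as 13Myc.

4. The primers may miss the peak. Centre a 100 to 150 bp amplicon on the Gal4 sites, and use a negative locus well away from active promoters, where SAGA also binds.

Once induction is confirmed, run one ChIP comparing raffinose, galactose and an induced untagged control, calculated as percent input. Include a Pol II IP from the same chromatin, assayed within GAL1. If that works but SAGA stays flat, tag another subunit instead, such as Spt20 or Spt7, in an otherwise untagged strain.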